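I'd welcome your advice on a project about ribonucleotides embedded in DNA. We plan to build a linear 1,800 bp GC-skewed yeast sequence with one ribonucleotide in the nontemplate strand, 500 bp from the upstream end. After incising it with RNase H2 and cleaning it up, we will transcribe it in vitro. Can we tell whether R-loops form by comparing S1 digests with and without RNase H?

A quick reading could mistake extra cutting with RNase H for evidence against hybrids. On nicked, transcribed SNRPN DNA, that enzyme bares the template to S1, so check for the same behaviour.

Treat incised and intact DNA, transcribed and untranscribed, with buffer, each nuclease and both. Confirm hybrid removal through loss of S9.6 binding. If RNase H leaves the DNA resistant to S1, read that control normally. If only the incised, transcribed double digest gives a strong 500 bp band and a smear, take that as evidence of hybrids and drop it as your negative control.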